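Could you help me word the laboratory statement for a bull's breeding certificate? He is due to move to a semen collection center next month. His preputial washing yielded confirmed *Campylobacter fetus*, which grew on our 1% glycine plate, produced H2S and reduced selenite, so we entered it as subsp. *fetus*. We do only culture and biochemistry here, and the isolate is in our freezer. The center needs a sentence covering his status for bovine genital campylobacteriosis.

Find out whether the isolate grows above 1.1% glycine before you draft any clearance. Subsp. *venerealis* can tolerate up to 1.1%, and its biovar intermedius is positive for H2S and selenite, so a venereally infected bull could give every result you describe.

1. Revive the isolate and pour plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v), counting blood in the final volume.
2. Inoculate duplicates from a McFarland 1 suspension, and incubate microaerobically at 36–37°C for about three days.
3. Run genetically typed *fetus*, classical *venerealis* and intermedius alongside, since this series is unvalidated and support for the cutoff is limited. All must grow without glycine, and only *fetus* above 1.1%.
4. Read clear growth above 1.1% as presumptive *fetus*. Otherwise, your reactions indicate presumptive intermedius.
5. Send the isolate for genetic confirmation either way, because certification depends on it.

For now, write "*C. fetus*, subspecies undetermined; *venerealis* not excluded," and advise that the move wait for the reference laboratory's answer.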